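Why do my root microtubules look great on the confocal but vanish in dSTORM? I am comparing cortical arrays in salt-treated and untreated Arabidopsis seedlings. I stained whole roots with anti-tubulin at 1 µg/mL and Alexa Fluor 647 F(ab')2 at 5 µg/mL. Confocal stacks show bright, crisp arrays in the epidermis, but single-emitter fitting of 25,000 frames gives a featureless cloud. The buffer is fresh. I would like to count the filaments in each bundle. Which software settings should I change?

Change the staining first. You are probably using about a hundred times too much secondary.

The cell wall restricts TIRF, so you have to illuminate deeper, lighting up out-of-focus dye as well as autofluorescence. Some dyes are also on at every moment, and in a heavily coated bundle their spots overlap. A confocal benefits from all that brightness, but your fitter needs isolated flashes on a dark field.

1. Fix new roots and digest the walls lightly. Treat them with 1 mg/mL sodium borohydride for 20 minutes to lower autofluorescence.

2. Leave the primary at 1 µg/mL and **cut the secondary to 0.04 µg/mL**. This is the change that matters most. Stain parallel batches at 0.02, 0.1 and 0.4 µg/mL, all for three hours at 37°C, then wash and postfix.

3. Set the beam just below the critical angle. Take 20,000-30,000 frames at about 20 Hz, with beads to track drift and blinks spanning two to three frames.

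4. Calculate each batch's precision from σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). Here s is the standard deviation of the point spread function, a is pixel size, N is photons per event, and b is background noise in photons per pixel. Do not drop the second term, which can dominate in roots.

5. Take the batch with the smallest σ whose filaments remain continuous. Haze and merged blinks mean you should dilute more. Clean blinks with broken filaments suggest too little label or damaged structure.

6. Align about 30 isolated, point-like clusters and compare their full width at half maximum with 2.35σ. Both can approach 40 nm, and single microtubules should look 50-60 nm wide.

Expect to end up around 0.04-0.1 µg/mL. That range has limited support and has not worked for every lab, so confirm it on untreated roots before starting the salt comparison.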